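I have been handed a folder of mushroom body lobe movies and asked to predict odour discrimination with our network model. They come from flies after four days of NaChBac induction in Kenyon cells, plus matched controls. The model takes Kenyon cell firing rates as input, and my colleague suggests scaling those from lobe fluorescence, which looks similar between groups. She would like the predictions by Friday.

I cannot get firing rates from these movies. By four days, axonal calcium can have recovered in cells that hardly spike, so I might model a nearly silent population as normal. I need day-four somatic patch recordings from both groups, with one-second current steps and only narrow spikes counted. I will fit the model's excitability to those curves of rate against current. If nobody can patch, I will request cell-body odour responses, average ΔF/F over every cell without thresholding, and label the predictions provisional.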